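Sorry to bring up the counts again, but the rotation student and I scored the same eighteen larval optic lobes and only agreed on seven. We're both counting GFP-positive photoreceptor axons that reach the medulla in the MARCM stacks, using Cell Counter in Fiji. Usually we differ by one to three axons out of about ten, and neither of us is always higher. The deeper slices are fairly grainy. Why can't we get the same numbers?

Most likely you are making different calls on borderline axons, and the grainy slices create more of them. Differences in both directions suggest ambiguity rather than one of you being stricter. Overlay your saved Cell Counter markers for three or four of the worst lobes and see where the disputes fall.

1. If they are deep and faint, signal is limiting. Agree on display settings and try a one pixel median filter. For new stacks, increase laser power with depth, average two to four times, and mount the lobes nearer the coverslip. Anti-GFP staining helps if you aren't already using it.
2. If they are within bundles, you are splitting neighbours differently or counting an axon twice. Trace through slices with Orthogonal Views and mark each once, at its terminal. Steps of 0.5 to 1 micron help.
3. If they are at the medulla's edge, you need a written definition of "reaches", ideally tied to a counterstain such as 24B10.
4. If they are on one bundle with no cell bodies in the eye disc, exclude it as probable Bolwig's nerve, the larval optic nerve. With GMR-GAL4 it can be GFP-positive despite tub-GAL80, adding one false projection per lobe. Check for it in unshocked larvae if you use hsFLP.

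Practise the rules together on a few stacks, then recount independently, blind to genotype. Judge agreement by the average difference, since exact matches are a harsh test and within one axon is a sensible target. If bundles remain unresolvable, average your two counts for this set and make sparser clones next time, with a shorter heat shock if you use hsFLP.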